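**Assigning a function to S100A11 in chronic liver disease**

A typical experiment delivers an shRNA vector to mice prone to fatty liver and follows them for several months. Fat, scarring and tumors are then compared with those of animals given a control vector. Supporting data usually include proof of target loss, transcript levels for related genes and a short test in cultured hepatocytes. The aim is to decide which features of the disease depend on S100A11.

Specificity must be established at the protein level in the treated animals. Prolonged knockdown can partly deplete S100A10 protein, which transcript assays and short cultures miss. Because S100A10 loss reduces scarring but favors tumors in fatty liver, it may enlarge the apparent fibrosis benefit and hide tumor protection.

Blot both proteins with paralog-specific antibodies, early and at the endpoint, against control-vector livers. If S100A10 falls, add an S100A10-only knockdown group with similar depletion. Evidence for the coupling is sparse, and reports conflict on whether S100A10 loss eases or worsens steatosis, so determine both in your model.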